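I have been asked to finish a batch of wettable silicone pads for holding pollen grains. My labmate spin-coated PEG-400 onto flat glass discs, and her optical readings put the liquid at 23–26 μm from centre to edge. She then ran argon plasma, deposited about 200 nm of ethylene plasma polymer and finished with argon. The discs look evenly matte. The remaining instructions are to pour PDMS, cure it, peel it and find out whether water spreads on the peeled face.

Is there any reason to redo these before I use up the silicone? The failure I know of comes from too much liquid under the plasma-formed skin. Its wrinkles reach only about 20–50 μm downward, so over PEG deeper than roughly 50 μm they probably find nothing to rest on. The skin then stays incomplete or breaks during casting, and the peel exposes ordinary hydrophobic silicone. A layer pipetted into a dish would have me draining and weighing first.

These layers, however, were measured at 23–26 μm right across the glass. That is inside the working range of 20–30 μm, and the even matte finish is what I expect of a closed skin. Further thinning would gain me nothing, so I will follow the instructions as written.

I will mix and degas the PDMS, pour it gently over the discs and cure it level. After peeling, I will rinse off the free PEG, dry the pads and measure water contact angles at several spots on each. Readings of about 20° or less will count as success.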